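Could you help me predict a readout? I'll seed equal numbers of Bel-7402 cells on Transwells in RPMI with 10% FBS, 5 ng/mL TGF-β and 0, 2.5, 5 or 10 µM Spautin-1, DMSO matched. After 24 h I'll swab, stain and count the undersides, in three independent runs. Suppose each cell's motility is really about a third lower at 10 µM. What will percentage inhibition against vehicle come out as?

The underside count depends on how many viable cells are available and how likely each is to cross. If only motility changes, and crossing is roughly proportional to it, treated inserts will carry two-thirds as many cells as vehicle inserts.

The main question is whether Spautin-1 also changes cell number, since 10% serum permits division during the assay. Spautin-1 inhibits autophagy, which threatens survival chiefly when cells are deprived of nutrients. These cells are in complete medium for only 24 hours, so substantial killing is unlikely. Freshly trypsinised cells also spend some hours attaching, leaving time for roughly one doubling at most. A 10% slowing of division would then leave at most about 7% fewer cells, moving apparent inhibition from 33% to about 38%. Reaching 50% would take a 25% deficit in cell number, which requires marked growth suppression or death within a day. That is more than is likely under these conditions.

The remaining components offer little scope for a difference between arms. DMSO is matched, and TGF-β, which can restrain growth as well as promote movement, is present throughout. Serum proteins and plastic may bind some compound, but the supposed motility reduction already applies at the nominal 10 µM. Serum in the upper chamber weakens any serum gradient and may lower absolute counts, but cells still cross by random migration in both arms. Swabbing and staining are shared, and counting cells avoids dependence on how much dye each takes up.

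Percentage inhibition at 10 µM, calculated as 100 × (1 − treated/vehicle), should therefore come out at about 33%, roughly 30–40% in practice. Any growth effect is likely to add only a few points, so the result will mainly reflect reduced migration.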